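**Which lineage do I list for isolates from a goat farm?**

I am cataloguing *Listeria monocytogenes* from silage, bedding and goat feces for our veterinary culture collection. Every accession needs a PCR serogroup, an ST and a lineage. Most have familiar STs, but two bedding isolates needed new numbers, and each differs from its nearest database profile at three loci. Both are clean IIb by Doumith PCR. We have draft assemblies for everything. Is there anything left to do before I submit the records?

**Best answer**

The usual first move is to look up IIb in a conversion table and copy out "lineage I." That is right most of the time, but I would hold back these two records.

A IIb result depends on detecting ORF2819, and certain lineage III strains have that gene too. The table only works once lineages III and IV have been ruled out, and the multiplex cannot rule them out. Fresh reagents, extra controls or a search of your assemblies would simply confirm that the marker is present.

Nor should you dismiss lineage III as too rare to meet. In fruit packinghouses, for instance, it can be a substantial part of the population. That tells you nothing exact about goat bedding, but the marker is just as ambiguous there.

Here is how to complete the catalogue:

1. For familiar STs, copy the established lineage. They need no tree.
2. For new STs, look for a six-allele match to a member of an established clonal complex, whose lineage normally carries over. Yours are at least two loci from everything known, so they are singletons and need placement.
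3. Call core-genome MLST alleles for your assemblies and for reference genomes covering all four lineages. Build a neighbor-joining tree from the pairwise allele differences. Readers without assemblies can use an alignment of the seven concatenated MLST sequences.
4. Accept a lineage when the isolate groups clearly with its references. A seven-gene result with weak support or conflicting loci calls for a genome.
5. Compare that answer with the PCR. If an isolate sits in lineage III, enter lineage III and PCR serogroup IIb separately. Do not enter serotype 1/2b.

If the records must go in today, flag the lineage as "unconfirmed (I or III possible)." Do not guess III just because the STs are new. The mismatch is sparsely documented, and no dependable rate exists for it.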